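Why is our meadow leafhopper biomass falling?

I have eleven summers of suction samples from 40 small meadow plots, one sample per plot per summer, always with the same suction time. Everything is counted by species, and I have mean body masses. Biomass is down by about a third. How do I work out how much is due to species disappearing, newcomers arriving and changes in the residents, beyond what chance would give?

Get your chance baseline from inside each sample. Pooling two years and reshuffling with their totals fixed builds the decline into the baseline, so subtracting it can erase your signal.

For a sample of N leafhoppers, draw k from a Poisson distribution with mean N/2, redrawing if a half would be empty. Put k random individuals in A and the rest in B.

Partition A against B and the reverse. Loss is minus the biomass of species unique to the first, gain is the biomass of those unique to the second, and the remaining change belongs to residents. These values are lag zero, where no decline can have happened.

Now compare years using those same halves, A with A and B with B, because whole samples miss fewer species. Regress each component on lag, including zero, with random effects for plot and both years. Fit 1,000 random subsets that use no plot-year twice, and report the median and central 95% of estimates per half-sample. Look for departures from lag zero.

Clumping can make halves understate noise, so check against field duplicates if possible.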